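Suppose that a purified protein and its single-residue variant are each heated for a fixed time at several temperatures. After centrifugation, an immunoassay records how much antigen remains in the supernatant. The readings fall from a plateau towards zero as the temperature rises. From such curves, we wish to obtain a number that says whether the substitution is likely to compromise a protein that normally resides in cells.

A hasty reading would take equal midpoints in buffer to mean equal stability everywhere. To see why that fails, consider how antigen disappears. Heat loosens folded molecules, the loosened molecules associate, and the aggregates pellet. The midpoint, T50, thus depends on both unfolding and association. Macromolecular crowding, as found in cells, favours association and alters folding pathways, and it need not affect both proteins equally.

Let W be the wild-type midpoint in buffer, m the substitution's effect there, c the crowder's effect on wild type, and x any additional effect of crowder on the variant.

| Medium | Wild-type T50 | Variant T50 | Difference, ΔT50 |
|---|---|---|---|
| Buffer | W | W + m | m |
| Crowder | W + c | W + c + m + x | m + x |

Buffer data contain no information about x, so m can be zero while m + x is clearly negative. Adding crowder to the variant alone confounds x with c. Only all four measurements give **x = ΔT50(crowder) − ΔT50(buffer)**.

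The experiment follows from this. Start with 1 mg/ml proteins in PBS, pH 7.4, plus 0.1% polyethylene glycol. Dilute each fourfold, using positive displacement, into that buffer with or without 40% (w/v) Ficoll 70, so that crowded samples contain 30%. Incubate triplicates simultaneously for two hours, surveying 37–70°C before narrowing to 2°C intervals. Cool them, pellet at 10,000 × g for 20 minutes, and quantify by polyclonal ELISA. Divide by each combination's 4°C reading, fit the four midpoints, and give confidence intervals for m, m + x and x.

The derivation assumes that signal means the same thing in every tube. Verify this with matched standards and by diluting to a common low Ficoll level before spinning. Use native gels to detect oligomers that hide epitopes, and reducing versus non-reducing gels if a cysteine was gained.

Evidence on the usual size of x is scant. Vary the Ficoll concentration and substitute dextran and sucrose to test its cause. Because x describes only irreversible loss of previously folded protein, measure activity at body temperature separately.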